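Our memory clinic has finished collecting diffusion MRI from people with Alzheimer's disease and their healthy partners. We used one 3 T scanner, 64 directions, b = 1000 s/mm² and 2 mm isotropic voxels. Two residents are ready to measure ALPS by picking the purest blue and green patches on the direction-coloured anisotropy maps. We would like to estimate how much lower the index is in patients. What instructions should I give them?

Picking the purest patches could exaggerate the patients' deficit, even if both residents agree perfectly. Such patches can have normal anisotropy yet contain left–right crossing fibres. These may add roughly a tenth to a healthy index and less in advanced degeneration, so subtraction need not cancel the error.

Prepare a second map for each person, blacked out wherever the middle tensor eigenvalue exceeds 1.8 times the smallest. Try this provisional threshold on a few scans, and fix it once known crossings disappear while coherent tracts remain.

Give the residents coded images. At the lateral ventricle bodies, they should choose the slice with the most distinct bands and position 2 × 2 voxel squares in blue and green on both sides. No square may contain a blacked-out voxel or lesion. The index is (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green).

Obtain conventional placements separately and publish both estimates. Expect lower masked values, partly because the eigenvalue ratio resembles the index. Crossings under about 50° go undetected, and neither estimate establishes glymphatic impairment.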